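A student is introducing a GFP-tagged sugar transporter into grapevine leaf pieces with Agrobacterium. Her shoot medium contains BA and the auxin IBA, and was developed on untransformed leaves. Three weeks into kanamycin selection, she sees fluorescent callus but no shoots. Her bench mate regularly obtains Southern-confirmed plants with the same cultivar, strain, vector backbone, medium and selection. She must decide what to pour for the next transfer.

**1. When would the hormones need screening again?**

A medium proven only on untransformed tissue may fail after infection and selection. One then compares different auxins at finely spaced doses on inoculated, selected explants, maintaining each treatment until shoots form.

**2. Does that concern apply here?**

No. Her bench mate's confirmed plants show that transformed cells of this cultivar regenerate under these exact conditions. Three weeks is also early for shoots.

**3. What should she pour?**

She should pour her usual selective medium, transfer every two weeks and count independent fluorescent shoots as they appear.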